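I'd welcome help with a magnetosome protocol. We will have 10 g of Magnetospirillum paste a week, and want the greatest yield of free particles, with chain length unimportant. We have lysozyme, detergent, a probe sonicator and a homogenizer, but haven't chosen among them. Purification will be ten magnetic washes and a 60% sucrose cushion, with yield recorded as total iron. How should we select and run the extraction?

Start with your scoring system, which responds to more than the thing you want. Whenever a signal has several origins, assigning it all to one makes that one look too large. Enzymologists following Sirt4 by cofactor breakdown can overestimate its product for this reason, since a particular peptide also stimulates breakdown that makes no product.

For you, the unproductive signal would come from cells that never opened. They keep both their crystals and the other iron that lysed cells lose during washing. Picking the highest reading could therefore mean picking the least effective extraction.

Those cells are magnetic, and neither repeated washes nor 60% sucrose reliably excludes them. Only around 25–45% of their iron may be magnetite, so leaving a tenth unlysed could overstate free magnetosomes by roughly 25–45%, although that figure is calculated and unvalidated.

Choose by completeness of lysis. Begin with 20 minutes of cold, pulsed probe sonication, aiming for at least 99%, and verify every batch by counting DNA-stained cells before and after. Inspect the purified material across many electron microscopy fields. If whole cells remain, sonicate and purify again, and only then record the iron.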